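In SecNet, a convolutional network that predicts eight-state protein secondary structure, stacking PSI-BLAST profiles from the first two UniRef90 search rounds gives nearly two percentage points higher accuracy than using round 3 alone. A profile scores each amino acid at each position using related sequences, and each round searches with the previous profile. Rounds 4 and 5 alone are worse still, although later rounds cost little or nothing when stacked onto the first two. Raw log-odds scores also beat their sigmoid transform by about half a point. The customary recipe uses round 3 alone and applies a sigmoid. Each of those choices, on its own, gives up accuracy in this network.

Later rounds may recruit distant relatives whose structure differs, or they may admit unrelated or misaligned sequences. Why the sigmoid does worse isn't established.

Build the inputs as follows.

1. Search each sequence with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, writing profiles with `-out_ascii_pssm`. An inclusion E-value of 0.001 is workable, though not known to be best.
2. Do not limit profiles to the top 15 hits. In SecNet, that costs about half a point with UniRef90 and nearly three with NCBI's NR database.
3. Confirm that each round's hits produce a saved profile. If a search converges early, reuse its last profile.
4. Concatenate both raw 20-column log-odds blocks, giving 40 profile features per residue. Avoid the percentage columns, which cost SecNet two to three points. Add your other inputs, which in SecNet are amino acid identity and hidden Markov model features.

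Results differ between labs, so check these choices on your own data. That includes other architectures and databases, and three-state, solvent accessibility or torsion angle prediction, where the benefit isn't established. Keep the customary recipe when running a predictor already trained on it, because inputs must match training. Likewise, keep iterating when finding distant relatives is the goal.

To check, run one three-round search on a subset of your proteins, saving every profile. Train on round 1, round 3 and rounds 1–2 stacked, each with raw and sigmoid scores. Compare them on the same validation proteins, using a few random seeds and a paired bootstrap over proteins to estimate noise. Reserve a separate test set, below 25% sequence identity to training and validation proteins, for final accuracy.

If the noise could hide a difference that matters to you, enlarge the subset. If early rounds or raw scores win beyond the noise, adopt them. If the customary recipe wins, keep it. If they tie, use the cheaper option.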